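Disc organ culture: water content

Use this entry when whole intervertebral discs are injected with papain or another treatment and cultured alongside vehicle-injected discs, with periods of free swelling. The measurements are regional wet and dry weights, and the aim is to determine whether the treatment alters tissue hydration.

Most people compare treatment with vehicle alone, but control outer annulus can swell, making papain-treated tissue of nearly native hydration appear dehydrated.

1. Randomize some discs from every animal to day 0 sampling, because they supply the native baseline.
2. Wash and weigh all groups alike, because handling can change water content.
3. Compare both cultured groups with day 0 by region to see which changed. Only a fall below that baseline supports dehydration.
4. Verify the swelling in your own setup with fresh and vehicle discs, because results elsewhere conflict.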